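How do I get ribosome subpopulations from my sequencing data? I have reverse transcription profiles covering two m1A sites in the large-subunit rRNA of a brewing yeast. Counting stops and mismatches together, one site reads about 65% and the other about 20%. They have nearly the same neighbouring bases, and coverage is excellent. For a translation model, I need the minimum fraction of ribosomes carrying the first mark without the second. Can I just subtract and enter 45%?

**Best answer:** Stops and mismatches appear only when reverse transcriptase stumbles at m1A. When it inserts the correct T and continues, a methylated molecule looks unmodified. This can happen far more often at one site than another, even with similar neighbours, so your subpopulation might not exist.

Your signal should be s = a + (1 − a)m, where a is the arrest rate and m is the mismatch fraction in read-through. After knockout background correction, and assuming equal recovery of stopped and extended cDNAs, it gives a lower bound. Your second site could be anywhere from 20% to 100% methylated.

To get your model input, isolate a fragment around each site from the preparation you sequenced. Run nucleoside LC-MS with an isotope-labelled internal standard, and calculate occupancy as (m1A/A) × adenosines per fragment. The minimum fraction carrying only the first mark is the first occupancy minus the second, or zero if that is negative. Allow roughly 10% error in each measurement. Matching oligonucleotides cannot replace this step, because their response may differ from native rRNA's.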